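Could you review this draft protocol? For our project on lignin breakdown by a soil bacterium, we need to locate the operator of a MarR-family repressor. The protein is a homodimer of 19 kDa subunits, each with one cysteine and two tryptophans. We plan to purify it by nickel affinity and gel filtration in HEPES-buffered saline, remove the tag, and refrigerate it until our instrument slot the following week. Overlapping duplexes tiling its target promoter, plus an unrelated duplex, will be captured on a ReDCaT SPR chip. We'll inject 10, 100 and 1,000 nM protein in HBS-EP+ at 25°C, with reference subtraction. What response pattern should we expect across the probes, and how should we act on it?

I'd expect a MarR dimer to recognize a short inverted repeat, giving concentration-dependent binding on the one or two overlapping probes that contain it whole. Other tiles and the unrelated duplex should stay near baseline, perhaps rising at 1,000 nM. A 38 kDa dimer is easily large enough to detect, the concentration range is sensible, and the unrelated duplex handles general stickiness.

That expectation requires an intact site on some tile, protein free of inducer, and protein still able to bind on the day. Overlaps longer than the footprint cover the first. An aromatic inducer is unlikely to be supplied by the expression host and survive two columns. I'm less comfortable with the last requirement, because the protein will spend about a week in aerated buffer with no reductant listed.

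The tryptophans are little concern in a dark refrigerator, but the cysteine could matter. Several MarR proteins, including OhrR types, release DNA when a single cysteine per subunit is oxidized. Air and trace nickel from the column could promote oxidation, including disulfides between subunits that hold the recognition helices in the wrong position. The protein could remain soluble and dimeric, having looked perfect on gel filtration, yet give flat traces on every tile. The EDTA in HBS-EP+ would arrive too late and cannot reverse oxidation. With no known operator as a positive control, I might then wrongly conclude that the site lies elsewhere.

I don't know whether this cysteine is exposed or regulatory, and a lignin-associated repressor may well sense only aromatics. Still, nothing stated excludes oxidation, and prevention is cheap compared with losing the slot.

I see a real risk of a false negative from storage, so I'd amend the protocol to keep about 1 mM fresh TCEP in the buffers from gel filtration through SPR, and flash-freeze aliquots for the wait. I'd then locate the operator from the sequence shared by selectively bound tiles. A uniformly flat result would make me question the protein before the promoter.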